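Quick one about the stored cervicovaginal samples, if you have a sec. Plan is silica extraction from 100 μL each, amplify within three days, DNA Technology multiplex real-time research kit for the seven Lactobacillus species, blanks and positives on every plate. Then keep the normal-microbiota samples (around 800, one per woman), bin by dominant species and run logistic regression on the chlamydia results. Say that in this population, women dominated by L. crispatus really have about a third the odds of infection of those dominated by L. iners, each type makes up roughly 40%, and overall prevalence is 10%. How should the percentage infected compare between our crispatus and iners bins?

The kit quantifies each species with its own primers and probe, and you bin on whichever is most abundant. In normal microbiota the dominant Lactobacillus often exceeds the runner-up by tenfold or more, so a little cross-reaction with a relative or another vaginal organism won't change the winner. L. crispatus and L. iners are also well separated in sequence, and your positives and blanks should expose a gross assay failure. Any wrong calls should mostly involve nearly evenly mixed samples and be unrelated to chlamydia status, which would narrow the gap slightly. Even swapping a tenth of each bin would leave about a twofold difference, so I wouldn't worry about it here.

With 800 women, you'll have roughly 320 in each bin and 80 infections overall. Assuming the remaining 20% of women sit near the overall prevalence, your two main bins must average about 10%. A threefold difference in odds then works out to roughly 5% infected in the crispatus bin and 15% in the iners bin, or about 17 women against 47. If the remaining women have a somewhat higher or lower prevalence, both figures shift a little while the contrast stays much the same.

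The regression should give an odds ratio near 0.33 for crispatus versus iners, with a 95% interval of roughly 0.2 to 0.6. So expect the crispatus percentage to be a little over a third of the iners percentage, which your sample should comfortably detect.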